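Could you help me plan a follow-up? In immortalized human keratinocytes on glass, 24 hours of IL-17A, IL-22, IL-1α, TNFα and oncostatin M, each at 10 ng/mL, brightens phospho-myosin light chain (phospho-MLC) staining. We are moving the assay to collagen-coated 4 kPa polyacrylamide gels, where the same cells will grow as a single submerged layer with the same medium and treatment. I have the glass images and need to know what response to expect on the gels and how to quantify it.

Carry your prediction over from glass, and plan for an increase relative to untreated cells on gels.

That extrapolation becomes unsafe when the destination is stratified epidermis, where these cytokines can lower phospho-MLC within a day. The suspected reason is that the upper layers rely on cell-cell junctions and differentiation, both of which inflammation impairs. Your cells will remain a single layer attached to matrix. Such cultures keep the increase from about 0.5 to 50 kPa, so the ordinary comparison is right.

1. Seed treated and untreated gels from the same batch, matching collagen coating and confluence. Include a pair of glass coverslips as a positive control.
2. Stimulate for 24 hours, then fix and stain everything together. Use your existing phospho-MLC antibody, noting whether it recognizes the Ser19 or Thr18/Ser19 form, and add actin and nuclear stains.
3. Choose fields in the nuclear channel. Keep acquisition settings identical for treated and untreated cells, and avoid saturation.
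4. Measure mean phospho-MLC intensity over the cell-covered area. Subtract background measured on the same substrate, since gels and glass can differ optically.
5. Average the fields from each culture, then divide the treated mean by the control mean for that substrate. Expect a ratio above 1.
6. Repeat with independent cultures, and report the mean log ratio with its confidence interval. Use the first few gel runs to set the final sample size, because the size of the increase need not match that on glass.

If the gels show no response, look at the coverslips. A failure on both points toward the cytokines or the staining, and checking IL-8 induction will help you tell which. If both respond, report that the cytokines increase MLC phosphorylation in keratinocyte monolayers on both substrates.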